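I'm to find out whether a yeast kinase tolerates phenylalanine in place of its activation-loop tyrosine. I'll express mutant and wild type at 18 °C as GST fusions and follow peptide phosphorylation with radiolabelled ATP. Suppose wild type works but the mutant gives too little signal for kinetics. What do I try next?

That protein would carry two alterations, and I'd be blaming one. An appendage that seems harmless alone can change the response to a second disturbance. In mouse brain slices, extra CRY1 slows the daily clock less when its partner carries luciferase, possibly because of the fusion, although untreated rhythms look alike.

So healthy GST wild type wouldn't clear GST, and I might wrongly call the tyrosine essential. In a plant kinase, such a mutant can be nearly dead on GST yet active on MBP, while wild type works on both. For yeast that's only a suspicion, but repeats or another detection method can't test it. I'll prepare wild type, mutant and a kinase-dead control with both tags, remove the tag from part of each, and compare rates at equal molarity. I'll write "required in vitro" only if the mutant fails in every format.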